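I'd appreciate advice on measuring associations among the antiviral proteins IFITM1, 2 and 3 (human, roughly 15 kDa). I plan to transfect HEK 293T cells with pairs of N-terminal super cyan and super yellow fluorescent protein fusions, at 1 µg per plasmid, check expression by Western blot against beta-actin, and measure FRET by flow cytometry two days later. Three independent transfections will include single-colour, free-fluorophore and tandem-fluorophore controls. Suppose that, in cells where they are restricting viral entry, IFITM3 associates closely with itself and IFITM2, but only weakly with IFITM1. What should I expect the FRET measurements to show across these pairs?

Let's ask when this assay works most simply. It suits soluble proteins that are dilute in three dimensions and tolerate a tag, so that proximity implies binding and the fusion represents the native protein. IFITMs strain both assumptions.

First we draw a 27 kDa barrel attached to a 15 kDa protein. The N-terminal region of IFITM2 and IFITM3 carries their endocytic sorting motif, and antiviral activity depends on location and on a small membrane-embedded helix nearby. The tag could plausibly weaken restriction or shift trafficking while leaving expression intact. To distort our comparison, it need only move an appreciable share into another compartment. That is a serious possibility, though not a certainty, and neither the Western blot nor the fluorophore controls would detect it.

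Next we draw the membrane. Overexpressed fusions are packed into two dimensions, where roughly a few thousand acceptors per square micrometre can give FRET without binding. Transiently transfected 293T cells can reach that locally, while free fluorophores remain comparatively far apart. Native IFITM1 is mostly at the surface and IFITM3 mostly endosomal, but overexpression increases their overlap. Even an inactive fusion could therefore give a convincing signal.

So we should expect clear FRET above the free-fluorophore control for all three pairs, including IFITM3 with IFITM1. That pair may be somewhat lower, but the native contrast will probably be compressed, and even the expected order could simply reflect localization. Before linking any signal to restriction, we should compare each fusion with its untagged protein in an entry assay, such as with influenza-pseudotyped particles, and check localization at matched expression. We then measure FRET at low expression against a compartment-matched membrane control. If the fusions fail to restrict, we need a smaller label or another tag position.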